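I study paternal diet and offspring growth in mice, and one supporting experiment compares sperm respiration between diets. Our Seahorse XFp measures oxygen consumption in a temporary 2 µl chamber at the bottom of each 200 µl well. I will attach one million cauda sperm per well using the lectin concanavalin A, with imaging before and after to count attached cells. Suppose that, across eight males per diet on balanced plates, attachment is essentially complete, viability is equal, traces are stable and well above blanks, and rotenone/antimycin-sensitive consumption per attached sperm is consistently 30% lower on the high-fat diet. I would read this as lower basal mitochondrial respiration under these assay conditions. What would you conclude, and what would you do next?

The proposed reading requires that the 30% difference reflect mitochondrial oxygen use by comparable numbers of living sperm inside the measuring chamber.

The most serious alternative concerns the denominator. The chamber encloses only about 1% of the well, so swimming sperm could leave the measured volume, and a diet that altered surface sugars could change retention by concanavalin A. However, attachment is essentially complete, imaging brackets the run, and consumption is expressed per attached cell. Differential retention therefore fails as an explanation, and equal viability excludes a larger share of dead cells.

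A million sperm make a crowded layer, which could deplete oxygen during measurement. Stable traces give no sign of this, and oxygen limitation would tend to restrain the faster-respiring group, narrowing the difference. Instrument background is an unlikely cause with signals well above blanks, while rotenone/antimycin subtraction removes non-mitochondrial consumption. Balanced plates and consistency across eight males per diet argue against a plate effect or one unusual animal.

Tethering could alter flagellar beating, and sperm from high-fat males might beat less or rely more on glycolysis. Either could reduce mitochondrial oxygen use, but both would be explanations of lower respiration and would leave the measurement valid. They would matter for a claim about damaged mitochondria or freely swimming sperm in the female tract. The stated claim concerns only basal respiration under these assay conditions, and it does not assert that respiration mediates any effect on offspring.

None of these alternatives undermines the interpretation, which can be held with good confidence. Cauda sperm from males on the high-fat diet have about 30% lower basal mitochondrial respiration per attached cell in this assay, and no additional control is needed for that supporting result. The next step is to report the effect with its confidence interval, using the male as the unit of replication, and continue with the main offspring growth study.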